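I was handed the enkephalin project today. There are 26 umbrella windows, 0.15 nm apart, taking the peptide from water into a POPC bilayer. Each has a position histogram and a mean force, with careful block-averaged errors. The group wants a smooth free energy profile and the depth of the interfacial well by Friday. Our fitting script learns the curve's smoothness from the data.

The script uses a Gaussian process, so what should its noise be? The block variances are tempting, but they measure only sampling error. My kernel won't describe this membrane perfectly, and with no allowance for that, the length scale could collapse to chase residuals and distort the well.

I'll infer two noise variances instead, one for all histogram free energies and one for all forces: C = K + blockdiag(σf²I, σd²I), where K is the kernel covariance. I'll sample both alongside the length scale and amplitude, expecting them to exceed the block estimates.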